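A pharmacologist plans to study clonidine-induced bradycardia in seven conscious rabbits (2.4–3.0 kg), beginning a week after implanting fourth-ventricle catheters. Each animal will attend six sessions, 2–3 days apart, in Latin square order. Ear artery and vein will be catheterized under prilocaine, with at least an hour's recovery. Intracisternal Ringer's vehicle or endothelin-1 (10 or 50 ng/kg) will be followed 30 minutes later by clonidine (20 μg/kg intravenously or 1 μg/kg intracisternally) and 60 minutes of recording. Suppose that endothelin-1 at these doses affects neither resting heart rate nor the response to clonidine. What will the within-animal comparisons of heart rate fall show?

Consider what each rabbit goes through on a study day. Handling and ear catheterization raise its sympathetic drive and heart rate, which could distort the subsequent fall. However, it has local anaesthesia, at least an hour to settle and another 30 minutes after pretreatment. By the time clonidine arrives, it should be near its resting state with its autonomic reflexes intact. Any brief disturbance from the intracisternal injection also occurs on vehicle days.

It then returns five more times, so I would consider whether sore ears, habituation or repeated clonidine make it a different animal by the last session. Clonidine is cleared over hours, and single doses 2–3 days apart should produce little accumulation or tolerance. Some baseline drift is plausible, but each fall is measured from that day's baseline, and the Latin square spreads treatments across early and late sessions. The seventh rabbit leaves only a slight imbalance. To create a false endothelin effect, deterioration would have to be both substantial and concentrated in particular treatments, which is unlikely here.

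You should therefore see clonidine lower heart rate by both routes, with essentially the same size and time course after vehicle, 10 ng/kg and 50 ng/kg endothelin-1. Within each route, the paired endothelin-minus-vehicle differences should scatter around zero, with no dose trend and with confidence intervals that will usually include zero. The intravenous and intracisternal responses need not match each other, so compare each with its own vehicle session.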